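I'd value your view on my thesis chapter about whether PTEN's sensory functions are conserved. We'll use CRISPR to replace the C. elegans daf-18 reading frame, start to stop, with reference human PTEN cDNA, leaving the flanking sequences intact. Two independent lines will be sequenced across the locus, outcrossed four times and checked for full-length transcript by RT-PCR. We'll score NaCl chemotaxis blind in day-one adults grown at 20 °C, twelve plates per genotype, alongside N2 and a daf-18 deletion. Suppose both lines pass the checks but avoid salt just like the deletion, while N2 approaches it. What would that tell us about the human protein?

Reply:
Salt avoidance makes sense for a worm lacking DAF-18, because unopposed PIP3 signalling in the salt-sensing neuron ASER pushes behaviour towards aversion. Your replacement lines would therefore look like animals with too little PTEN activity in that circuit. The difficulty is how many routes lead there.

A damaged edit or background mutation is improbable with two sequenced, outcrossed lines. Poor plates or accidental starvation could alter salt preference, but N2 approaching under the same handling argues against that, and directed avoidance shows that the animals can still sense salt and move. Growth at 20 °C might slow a human enzyme, although cooling alone seems unlikely to abolish its activity.

What remains is that the worms may make very little human protein. Replacing the gene from start to stop with reference cDNA removes every native intron, along with any regulatory elements inside them, and introduces human codon usage. In C. elegans, both changes can substantially reduce expression despite intact flanks. Full-length RT-PCR shows that some transcript exists somewhere in the animal, possibly mostly in the germline, where daf-18 message is abundant. It does not establish translation or stable protein in neurons. Both lines share this design, so their agreement offers no protection, and a protein that is missing would match the deletion just as well as one that cannot perform the sensory role.

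I would write that this cDNA allele fails to rescue chemotaxis, leaving the human protein's capability unresolved. Inadequate expression is only a risk, but I am quite certain these checks cannot exclude it, especially as both enzymes act on the same lipid. Before arguing for divergence, look for PTEN protein in ASER, ideally using a tag that allows comparison with identically tagged, functional DAF-18. If it is scarce, repeat the replacement with a codon-optimised, intron-containing sequence encoding the same protein. Only failure with adequate neuronal protein would begin to count against conservation in your chapter.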